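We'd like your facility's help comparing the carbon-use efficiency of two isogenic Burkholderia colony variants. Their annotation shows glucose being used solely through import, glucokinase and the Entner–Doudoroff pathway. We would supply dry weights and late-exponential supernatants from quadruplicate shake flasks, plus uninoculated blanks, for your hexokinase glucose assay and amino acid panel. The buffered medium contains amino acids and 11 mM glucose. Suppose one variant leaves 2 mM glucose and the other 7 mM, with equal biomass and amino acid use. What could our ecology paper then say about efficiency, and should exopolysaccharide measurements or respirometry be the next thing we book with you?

A glucose molecule in these flasks first crosses the outer membrane and waits in the periplasm. Must it then be imported? The annotation says so, but many Burkholderia oxidize glucose right there to gluconate, and often onward to 2-ketogluconate. The responsible dehydrogenases can carry generic annotations, and isogenic colony variants can regulate them differently.

Suppose our molecule takes that route. It gives up electrons and drifts back into the medium with all six carbons intact. The buffer masks the acidification, and cells still supplied with glucose and amino acids may leave it untouched until after your late-exponential harvest. In our hexokinase assay it gives no signal, so we score it as consumed.

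How much could that matter? Your variants remove 9 and 4 mM glucose, suggesting a 2.25-fold difference in biomass per glucose. Yet 5 mM of extra sugar acid in the first supernatant would explain the whole gap, with identical carbon uptake and identical efficiency.

Would anything in the design expose this? The blanks cover evaporation and abiotic loss, the replicates cover flask variation, and equal amino acid use rules out a compensating switch to those substrates. None distinguishes glucose taken up from glucose converted outside the cytoplasm.

The missing carbon could certainly be in polymer or carbon dioxide instead. But an exopolysaccharide assay would miss small acids, and oxygen-based respirometry could mislead, because periplasmic oxidation consumes oxygen without releasing carbon dioxide.

On those numbers alone, the paper could say that the variants make equal biomass while depleting different amounts of glucose, but could not yet claim different carbon-use efficiencies. Before either booking, have gluconate and 2-ketogluconate quantified in the same supernatants and blanks. If they close the gap, report a difference in glucose oxidation, with similar biomass yield on carbon taken up. If a substantial gap remains, subtract whatever acids are found and book respirometry with carbon dioxide measurement, leaving exopolysaccharide for any carbon still missing.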